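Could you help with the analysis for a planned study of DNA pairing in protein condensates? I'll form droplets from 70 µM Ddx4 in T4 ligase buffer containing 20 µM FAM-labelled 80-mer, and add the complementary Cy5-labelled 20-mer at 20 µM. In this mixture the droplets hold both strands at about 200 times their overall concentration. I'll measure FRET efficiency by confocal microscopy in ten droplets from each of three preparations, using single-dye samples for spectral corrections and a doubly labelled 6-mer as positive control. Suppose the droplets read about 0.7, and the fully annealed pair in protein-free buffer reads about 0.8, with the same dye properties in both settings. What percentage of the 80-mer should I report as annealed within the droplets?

The tempting calculation is 0.7/0.8, or about 88%, but it assumes that an unpaired 80-mer gives no FRET. That holds in dilute buffer, so we need to check it at the concentration inside the droplets.

A 200-fold enrichment of 20 µM gives 4 mM Cy5 strand, or about one acceptor per 400 cubic nanometres. With random placement, the nearest acceptor is on average roughly 4 nm from a donor. The Förster radius for FAM and Cy5 is roughly 4.5–5 nm, so a typical donor is within transfer range whether or not its strand is paired. Summing over the surrounding acceptors gives a rough efficiency of 0.7–0.8 from proximity alone. Excluded volume could lower that somewhat, but it is about as large as your entire signal.

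Your controls don't separate these contributions. Single-dye samples correct bleed-through and direct excitation, whereas this is real energy transfer. The doubly labelled 6-mer shows that you can detect FRET, and more droplets only make the ambiguous number more precise. The 0.8 reference also lacks the neighbouring acceptors, so it isn't the right fully annealed value for a droplet.

To see the background, substitute a noncomplementary Cy5 20-mer and confirm that it reaches the same internal concentration. To measure pairing, I would use a trace amount of 80-mer carrying both dyes, placed so that binding the 20-mer changes their separation, with all the remaining DNA unlabelled. Calibrate its paired and unpaired signals within droplets. Simply diluting your present labels with unlabelled strands would also remove most of the true donor–acceptor duplexes.

You should not report a percentage annealed from these data. Report an apparent FRET efficiency of 0.7, which could arise with extensive pairing or with almost none.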